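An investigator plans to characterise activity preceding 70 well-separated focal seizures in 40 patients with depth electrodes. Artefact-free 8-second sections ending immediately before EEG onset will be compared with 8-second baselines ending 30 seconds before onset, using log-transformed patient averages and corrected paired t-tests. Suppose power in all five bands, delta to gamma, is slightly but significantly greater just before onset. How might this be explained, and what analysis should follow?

The baseline lies very close to the test section, with only 22 seconds between them. This matters because sleep and waking strongly affect EEG power. To explain the result, however, patients would have to change state within that short gap, often enough and in a consistent direction across 40 people. Most pairs will share the same state, and occasional transitions in either direction mainly add noise. Falling asleep also tends to raise slow power while lowering gamma, with waking doing the reverse, so ordinary drift fits a rise in all five bands poorly.

The reasonable interpretation is a small broadband increase in activity associated with the approaching seizure. It could reflect a sustained rise in neuronal firing and synaptic activity, more frequent epileptiform spikes, whose sharp and slow components span many bands, or subtle seizure activity beginning before the visible onset.

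The next analysis should separate these possibilities. Count spikes in both sections, blind to timing, and recalculate power with the spikes and their slow waves excluded. Then use time-frequency analysis to see whether the increase is sustained, occurs in bursts or is confined to the last second or two, taking care that analysis windows do not extend past onset. Finally, compare contacts inside and outside the onset zone, keeping the patient as the statistical unit, to establish whether the change is focal or widespread.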